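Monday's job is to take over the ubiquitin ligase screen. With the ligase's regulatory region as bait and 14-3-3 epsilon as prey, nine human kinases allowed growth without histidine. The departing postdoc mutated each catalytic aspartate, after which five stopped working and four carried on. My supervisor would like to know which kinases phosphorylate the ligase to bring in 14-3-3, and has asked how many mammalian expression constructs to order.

I need eighteen kinase constructs, an active and a dead version of all nine, unless a retest shows that some hits are irreproducible or grow without prey. Ordering for just five assumes that a kinase can do only one thing. Yet 14-3-3 binds plenty of kinases, and any of the other four could be connecting the hybrids while also phosphorylating the ligase. Their status is undetermined. Evidence on how often this happens is thin, so I must check each myself.

The essential experiment compares bait co-expressed with active kinase, dead kinase or empty plasmid, with blots confirming similar levels. After immunoprecipitating bait, I'll calculate phosphoprotein signal/total protein signal. Using matching lysates and recombinant 14-3-3 beads, I'll calculate bound bait/input bait. Both must exceed both controls by more than my replicates vary. Anything less is "not detected", given that a general stain may overlook one site.

I'll also test both kinase forms for co-immunoprecipitation with 14-3-3. Among those that pass the main comparison, nonbinders that needed catalysis in yeast go first into functional titrations, simply because they are easiest to interpret.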